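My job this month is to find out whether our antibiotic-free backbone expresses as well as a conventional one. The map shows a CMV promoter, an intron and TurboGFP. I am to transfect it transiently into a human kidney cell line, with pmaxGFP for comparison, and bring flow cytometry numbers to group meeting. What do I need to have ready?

The TurboGFP on that map is what matters, because pmaxGFP encodes a different protein. In transient mammalian transfections, the kit's version reads brighter and scores more cells positive, so a loss for our plasmid would not tell me that the backbone is at fault. I need both backbones carrying an identical insert, plus a nonfluorescent plasmid for setting the gate. Then I can transfect them together and compare positive fractions and intensities at 48 hours. Today I will order primers to move the kit's GFP into our backbone.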